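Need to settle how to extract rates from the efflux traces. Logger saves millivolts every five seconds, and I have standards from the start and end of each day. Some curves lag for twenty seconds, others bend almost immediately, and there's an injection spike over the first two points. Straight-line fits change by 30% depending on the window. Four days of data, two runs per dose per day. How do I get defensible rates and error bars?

I'd use the maximum rate from a fixed-width sliding window, report the lag separately, and calculate error bars across days. A window fixed relative to injection catches different phases of different curves, which probably explains much of the 30%.

Convert to concentration first, because the electrode response is logarithmic. Fit each set of standards as millivolts against log concentration and, if drift is modest, interpolate between the morning and evening calibrations by run time. A 1 mV offset is about 4% for a monovalent ion, so flag days that drift by more than a few millivolts. Correct for injection dilution and normalise to cell density or total releasable content.

Set time zero at injection and drop the two spike points from every trace, checking against a vehicle injection that this is enough. Slide a five-point regression along the remainder, take the steepest slope and subtract the pre-injection slope. Define lag as the time where that tangent crosses the extrapolated baseline. Picking a maximum biases noisy traces upwards, so put the vehicle traces through the same procedure to establish the floor. Repeat with four and seven points to show whether the dose ranking and conclusions hold.

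If the steepest window is the first one available, the true peak may be hidden by the spike or the electrode's response time, so report that rate as a lower bound. Where many traces do this, the fraction released at a fixed time, say 60 seconds, is the safer comparison. A delayed exponential fit is a good alternative when curves reach a clear plateau and the residuals show no pattern.

Average the two runs per dose within each day, giving n = 4 if each day used a fresh culture. Plot those four values with their mean and 95% confidence interval, which is 3.18 times the standard error. Compare doses with day as a blocking factor, using log rates if scatter grows with the mean. Individual regression errors leave out biological variation and would be misleadingly small.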